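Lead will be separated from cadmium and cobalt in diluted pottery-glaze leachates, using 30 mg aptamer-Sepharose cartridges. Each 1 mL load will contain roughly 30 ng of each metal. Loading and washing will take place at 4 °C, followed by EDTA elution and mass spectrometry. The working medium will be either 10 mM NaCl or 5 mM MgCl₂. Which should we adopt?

This separation exposes minute amounts of solute to a bed with an enormous area. Under such conditions, individually trivial attractions can retain substances that ought to pass through. Imaging laboratories meet something similar when indocyanine green dye outlines its narrow plastic tube, probably by adhering to the wall.

Here the extra sites lie on the Sepharose and along the DNA. Sodium seems attractive because it should compete less with lead, but it also allows cadmium and cobalt to remain. Good lead recovery would conceal a poor separation.

Choose magnesium chloride, because dilute monovalent salt permits sequence-independent retention of divalent metals. Magnesium suppresses it, probably by filling nonspecific sites.

1. Condition with 5 mL of 5 mM MgCl₂ at pH 6.0 and 4 °C.
2. Load in the same cold medium, checking the pH after adding leachate, and wash with 5 mL.
3. Elute at room temperature with three 250 µL portions of 1 mM EDTA at pH 6.0, holding each for seven minutes.
4. Assay all fractions alongside those from a poly-T cartridge. With standards, expect about 80% of the lead and under 15% of the cadmium and cobalt in the aptamer eluate, and about 10% of the lead in the control eluate.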